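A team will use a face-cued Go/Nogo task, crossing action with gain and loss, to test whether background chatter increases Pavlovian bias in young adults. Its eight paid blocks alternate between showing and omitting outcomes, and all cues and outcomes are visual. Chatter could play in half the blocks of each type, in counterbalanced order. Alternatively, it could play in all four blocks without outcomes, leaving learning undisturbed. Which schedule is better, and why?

Model answer: The obvious concern, that chatter could drown out task signals, does not arise because everything is presented visually.

The difficulty is that one schedule delivers the treatment only when people cannot observe the effects of their behaviour. That circumstance is a treatment in itself. With cues still valued and actions apparently going unanswered, people may feel less able to influence events and yield more to the cues. They may instead adopt a more guarded way of responding.

For this task, omitting feedback lowers pressing mainly to loss cues, and measured bias grows by roughly two fifths, although the size is uncertain. Under the second schedule, completely ineffective chatter would therefore seem to confirm the hypothesis. Since overall accuracy also edges upwards, the team might even conclude that noise helps performance by making people more instinctive.

The first schedule is better. Each participant should hear chatter in two feedback blocks and two no-feedback blocks. The team should predict a larger bias without feedback even in quiet, and estimate the chatter effect within each block type, adjusting for block number. Before interpreting any increase, it should tabulate go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid accuracy, together with go minus nogo accuracy. If go-to-win remains near ceiling, general unwillingness to press could inflate the score, so a claim of stronger Pavlovian influence needs a comparison of models in which go bias, Pavlovian weight or both can vary.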